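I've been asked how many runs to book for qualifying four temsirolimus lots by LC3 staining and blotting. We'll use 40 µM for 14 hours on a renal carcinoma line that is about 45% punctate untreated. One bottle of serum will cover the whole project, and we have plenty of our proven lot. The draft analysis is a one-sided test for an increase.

Serum variation would be everyone's first concern, but a single bottle disposes of that.

What bothers me is treating the number present as the number being made. That fails whenever lifetime changes. Paired sister astrocytes stay common in mouse cortex after division fades, because pairs separate more slowly and some probably stall.

My autophagosomes could show the converse, with shorter lives masking greater production. Our crowded baseline makes that plausible. A test that looks only upwards could then fail every good lot, however many replicates I booked.

So the first bookings go to finding the direction, since in high-flux cells an active inhibitor can clear puncta and LC3-II faster than they form, lowering both within hours. I'll schedule at least three independent runs of the proven lot, each with vehicle, drug, 40 µM chloroquine and the combination, watching viability. If LC3 drops, chloroquine must prevent the drop, and drug alone must remove phospho-S6. Only then will I use the treated-to-vehicle ratios and their scatter to set limits and replicate numbers.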